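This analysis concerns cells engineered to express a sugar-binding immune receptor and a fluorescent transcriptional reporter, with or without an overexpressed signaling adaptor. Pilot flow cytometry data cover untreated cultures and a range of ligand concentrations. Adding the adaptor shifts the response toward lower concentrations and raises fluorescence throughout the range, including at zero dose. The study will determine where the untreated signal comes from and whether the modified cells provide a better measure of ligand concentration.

The primary hypothesis is that the sensitized receptor recognizes glycans already in the culture. Omitting added ligand does not remove these, so equating zero dose with rest could exaggerate spontaneous signaling. Support for this idea is limited and comes from dectin-2, making a direct test necessary for the receptor under study.

We will first compare the parental line with cells expressing receptor, adaptor or both. Equally bright parental cells would rule out this explanation. Receptor dependence would justify testing binding, without yet proving it.

The decisive experiment will use a monosaccharide that occupies the receptor without clustering it, a nonbinding sugar and unsupplemented medium. For dectin-2, the sugars are mannose and galactose, respectively, at 25 mM each. Exposure will last about 48 hours so that accumulated reporter can clear, and will continue during a 16-hour mock stimulation before cytometry. An unrelated pathway will be stimulated in parallel to detect metabolic suppression.

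A decrease confined to the competitor, with that pathway preserved, will be reported as probable self-recognition. We will not assign the ligand to the same cell, adjacent cells or serum. Nor will we equate residual signal with spontaneous activity, since competition and clearance may be partial.

Performance will be judged by channel capacity, because sensitization can raise brightness and lower EC50 while reducing transmitted information. Each line will contribute roughly 100,000 cells over nine or ten doses spanning zero to saturation. From binned fluorescence F, we will calculate H(dose) + H(F) − H(dose, F), where H = −Σp log₂p, and maximize it over dose probabilities. To remove sampling bias, we will repeat this at several sample sizes N and take the intercept of capacity against 1/N. The bin count must lie on a plateau and give nearly zero bits for randomized data.

Finally, we will compare the variance of per-dose means with the mean of per-dose variances to distinguish lost signal from added noise.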